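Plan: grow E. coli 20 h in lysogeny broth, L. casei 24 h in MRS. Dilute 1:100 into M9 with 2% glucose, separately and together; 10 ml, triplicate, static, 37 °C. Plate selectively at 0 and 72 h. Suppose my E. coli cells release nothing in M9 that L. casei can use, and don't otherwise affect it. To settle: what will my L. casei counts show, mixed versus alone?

L. casei needs several amino acids and vitamins that M9 lacks, so glucose alone will not sustain its growth. The inocula are unwashed, though. Both sets of L. casei tubes receive 0.1 ml of spent MRS, and the mixed tubes also receive 0.1 ml of spent LB. Could that extra broth look like support from E. coli?

At 1:100, the LB contributes at most the equivalent of 0.1 g/l tryptone and 0.05 g/l yeast extract, and E. coli has already had 20 h to take what it can from that. L. casei starts at roughly 10^7 cells/ml or a few times more. Even undiluted, rich medium yields only a few times 10^9/ml, so 1% of a poorer, used broth could add something around the starting number at best. To produce a tenfold difference, it would have to supply far more biomass than that. It also comes on top of the richer MRS carryover that both conditions share, and E. coli, which grows quickly in M9, will take up some of the leftovers. Any advantage should be under roughly twofold, close to ordinary plating scatter.

Residual MRS and cell reserves may allow a division or two in either condition, after which counts will level off or fall with starvation. L. casei counts will be about the same mixed and alone, at both 0 and 72 h, with no substantial growth in either.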